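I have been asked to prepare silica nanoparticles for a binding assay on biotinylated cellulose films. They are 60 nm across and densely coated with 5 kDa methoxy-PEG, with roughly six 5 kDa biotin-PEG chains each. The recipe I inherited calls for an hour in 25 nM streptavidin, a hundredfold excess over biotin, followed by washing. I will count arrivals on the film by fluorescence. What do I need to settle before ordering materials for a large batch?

The matching PEG lengths worry me. A rare biotin among equally long, crowded chains spends most of its time buried, so the association constant k could be 10²–10³ M⁻¹s⁻¹ instead of the 10⁷ found in solution. Occupancy follows f = 1 − exp(−kCt). At C = 25 nM and t = 3,600 s, I would fill only 1–9% of sites, leaving most particles bare despite the excess.

My main change will be to order 3 kDa methoxy-PEG so that the biotin stands clear. If I must keep the old coating, I will start with micromolar streptavidin.

Sizing will not reveal loading, so I need a functional check. I will drip particles into stirred protein at 25, 250 and 2,500 nM, wash, match particle concentrations and measure initial arrival rates, subtracting a blocked film. Rates must stay well below the transport limit. The plateau for the shorter coating becomes my reference. Mean loading is then at most m = 6 × (rate/reference rate), with exp(−m) empty.

Those slow constants were inferred for gold, so my titration must decide whether silica behaves similarly.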